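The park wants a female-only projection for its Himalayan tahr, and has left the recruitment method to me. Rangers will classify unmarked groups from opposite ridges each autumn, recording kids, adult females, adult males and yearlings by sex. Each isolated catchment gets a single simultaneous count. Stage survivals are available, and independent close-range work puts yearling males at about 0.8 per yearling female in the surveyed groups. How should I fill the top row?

Double counting is the obvious objection, but simultaneous counts in isolated catchments leave little room for it.

I'm less comfortable that any offspring-per-mother figure requires separating mothers from animals of much the same shape. Each mistaken inclusion enlarges the divisor without adding output. If I then credit that reduced average only to the genuine producers, I shortchange the population.

This probably happens in wild sheep, where yearlings of either sex can pass for ewes. For tahr it is my suspicion, and it would make the park underestimate how quickly the herd can grow. With similar coverage between years, female yearlings should approach half the previous kids times their survival. Persistent deficits would point to misclassification, though they wouldn't give me a dependable correction for each survey.

Fortunately, I can avoid needing one. I'll take R as kids over adult females plus every yearling, so that swapping animals between those columns changes nothing. The model must then multiply R by that whole group. Normally that means counting yearling females twice to cover the absent males, but our independent sex ratio makes the factor 1.8.

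Using next autumn's R and kid, yearling and adult survivals SK, SY and SA, my row is [1.8 × 0.5 × R × SK, 0.5 × R × SY, 0.5 × R × SA]. I'll annotate the first entry so that nobody deletes it: these kids won't have bred, but they will be yearlings in the next count's denominator.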